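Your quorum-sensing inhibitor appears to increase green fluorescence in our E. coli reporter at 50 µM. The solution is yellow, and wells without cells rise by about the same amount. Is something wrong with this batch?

Probably not. A matching rise in wells without cells points to fluorescence from the compound itself, which is plausible for a yellow molecule absorbing the blue light used to excite GFP. It gives you no reason to think the reporter is being activated.

Run a dilution series with a cell-free well for every concentration, keeping medium, solvent and gain constant. Subtract each matching blank before dividing by blank-corrected OD. Include the same series with your activating signal near its EC50, since you can only see inhibition when the reporter is on.

Yellow compounds can also absorb enough excitation light to mimic inhibition. To check, add 50 µM to an already fluorescent culture and read immediately. An instant drop after blank subtraction is optical. A constitutive GFP strain grown alongside will reveal effects on growth or expression generally.

If the background swamps your signal, pellet the cells, wash them and read in PBS, or use flow cytometry. I'd only question the batch if the colour is new or deepening, or if it fails to inhibit after correction. In that case, compare a fresh stock and check it by LC-MS.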